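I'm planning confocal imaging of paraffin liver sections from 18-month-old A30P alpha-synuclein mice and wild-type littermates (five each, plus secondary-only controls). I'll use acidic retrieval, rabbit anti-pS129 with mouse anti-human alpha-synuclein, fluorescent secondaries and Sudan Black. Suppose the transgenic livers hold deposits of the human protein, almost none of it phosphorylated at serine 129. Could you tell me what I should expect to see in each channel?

The human-specific antibody should bind the deposits, whereas anti-pS129 has almost no target there. Anti-pS129 can cross-react with other phosphoproteins, but that staining would also appear in wild-type littermates and would not track the deposits, so it is unlikely to mislead you. Secondary-only sections will reveal any endogenous mouse IgG signal, and Sudan Black will suppress most lipofuscin fluorescence.

Expect distinct deposits in the human alpha-synuclein channel in transgenic livers, and none in wild-type or secondary-only sections. The pS129 channel should be essentially negative at those deposits, with any background similar in both genotypes. Merged images will show deposits positive for the human protein alone.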